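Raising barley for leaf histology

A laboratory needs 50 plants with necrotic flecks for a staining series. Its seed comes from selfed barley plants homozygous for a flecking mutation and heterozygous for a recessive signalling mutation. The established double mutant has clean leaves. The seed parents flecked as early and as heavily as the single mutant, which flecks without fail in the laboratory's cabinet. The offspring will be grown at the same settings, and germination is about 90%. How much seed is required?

Before choosing a ratio, consider how the heterozygote behaves in the lesion-forming background. A normally recessive mutation sometimes suppresses cell death with a single copy, as sid2 does in Arabidopsis atips1. In such cases the heterozygous parent is clean, and only a quarter of its selfed offspring develop lesions.

Here the heterozygous parents flecked fully under the intended conditions. Suppression is therefore recessive for this trait and background, and the ordinary expectation of three flecked plants to one clean plant applies.

Set p = 0.75 and choose the number of plants, N, so that Np − 2√(Np(1−p)) is at least 50. This gives about 97.5% confidence of meeting the target. With 78 plants, the expected count is 58.5 and two standard deviations come to about 7.6, leaving just over 50. Dividing by 0.9 for germination gives 87 seeds.

Include the usual single-mutant controls and score all plants at the same age. The clean quarter can be treated as probable double homozygotes, with routine marker confirmation for any kept as stock.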